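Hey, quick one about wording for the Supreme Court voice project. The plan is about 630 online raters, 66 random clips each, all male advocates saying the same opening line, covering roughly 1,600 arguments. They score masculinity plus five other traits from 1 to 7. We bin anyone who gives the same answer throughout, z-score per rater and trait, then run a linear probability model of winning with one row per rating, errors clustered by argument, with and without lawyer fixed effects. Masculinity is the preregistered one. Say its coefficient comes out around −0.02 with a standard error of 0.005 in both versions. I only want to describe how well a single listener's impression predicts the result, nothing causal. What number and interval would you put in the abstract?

With one row per rating, your coefficient describes a single listener's impression, which is what you want. Averaging the roughly 26 ratings per argument would describe a panel's consensus and would generally give a steeper slope. Clustering by argument accounts for those ratings sharing one outcome.

I did wonder whether z-scoring could distort things, since it stretches the scores of someone who only uses 4 and 5 and shrinks those of someone who uses the whole scale. To manufacture an association, though, scale use would have to be tied to whether a rater's clips were winners or losers. Clips are assigned at random, 66 are enough to estimate each person's mean and spread reasonably well, and you've removed the constant responders. Each rater's ordering of the voices is also preserved. So I'd keep the standardization and simply state the unit, which is one standard deviation of that listener's own ratings.

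The 95% interval is −0.02 ± 1.96 × 0.005, or about −0.030 to −0.010. In a linear probability model, that translates directly into percentage points. I'd lead with the version without lawyer fixed effects, since it matches your descriptive question. The other shows that the association also holds across arguments by the same advocate. It is a weak predictor of any one case: around an even baseline, ratings one standard deviation below and above a listener's average correspond to win rates of about 52% and 48%.

For the abstract, I'd write: "A one-standard-deviation increase in an individual listener's masculinity rating, standardized within listener, was associated with a 2-percentage-point lower probability of winning (95% CI, 1 to 3 points lower), with a similar estimate after including lawyer fixed effects."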